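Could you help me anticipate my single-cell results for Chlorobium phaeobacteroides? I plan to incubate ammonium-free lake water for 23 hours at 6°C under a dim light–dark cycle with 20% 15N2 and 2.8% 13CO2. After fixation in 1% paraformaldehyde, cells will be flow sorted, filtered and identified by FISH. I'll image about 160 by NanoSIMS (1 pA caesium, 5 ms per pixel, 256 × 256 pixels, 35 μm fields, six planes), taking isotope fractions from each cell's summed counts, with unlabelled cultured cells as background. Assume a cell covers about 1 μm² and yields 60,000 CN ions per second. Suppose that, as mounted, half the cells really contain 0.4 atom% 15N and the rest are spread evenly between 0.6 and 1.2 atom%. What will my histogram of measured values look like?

The first thing to check is whether ion-counting noise could blur your two groups together. Your pixels are about 0.137 μm wide, so a cell covers roughly 53 of them. At 5 ms per pixel over six planes, that gives 1.6 seconds and about 96,000 CN ions per cell. At 0.4 atom%, around 385 carry 15N, giving a Poisson standard deviation of 0.02 atom%. This rises to 0.025 at 0.6 atom% and 0.035 at 1.2. Noise would need to be roughly three times larger to fill the gap, which would take about ninefold fewer counts.

The handling steps also change the cells' composition. Paraformaldehyde adds carbon but no nitrogen, although fixation, sheath fluid and washes can let soluble labelled compounds escape. FISH probes, formamide and any blocking protein can leave unlabelled nitrogen behind. These effects matter when you calculate fixation rates, but your values describe cells as mounted, so they are already included. A polycarbonate filter contributes little CN, and tight cell outlines will limit the contribution from surface residues.

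The carbon label has a side effect too, since 13C14N shares nominal mass 27 with 12C15N. Unresolved, it would masquerade as nitrogen fixation, and your unlabelled cells would not fully correct for it. However, separating the two requires a resolving power of about 4,300, comfortably within normal NanoSIMS tuning.

You should therefore see a slightly softened version of the true distribution. About 80 cells will form a narrow peak at 0.40 atom%, with roughly 95% of them between 0.36 and 0.44. After a nearly empty gap from about 0.46 to 0.55, the other 80 will form a low plateau from 0.6 to 1.2, with rounded edges and about seven cells per 0.05 atom% bin. The plateau's width will reflect real differences between cells, although its bumps will be sampling noise. Individual cells in the low peak will mostly be indistinguishable from natural abundance, 0.37 atom%.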